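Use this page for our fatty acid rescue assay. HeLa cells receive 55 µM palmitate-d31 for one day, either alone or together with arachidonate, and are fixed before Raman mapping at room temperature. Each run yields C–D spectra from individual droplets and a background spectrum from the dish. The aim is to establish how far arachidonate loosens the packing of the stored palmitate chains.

1. Dry phospholipid standards on calcium fluoride at DOPC/DPPC-d62 ratios of 0–8, in steps of 0.5. These cover nearly all cellular band shapes, whereas palmitic/oleic acid blends miss the ordered droplets produced by palmitate alone.
2. Overlay their spectra on both treatments to confirm coverage. Palmitate-only droplets should resemble nearly pure DPPC-d62.
3. Interpolate the normalized standards and find each droplet's best-fitting ratio, including scale, background and linear baseline terms. Higher ratios indicate more disorder.
4. Mark peaks below the pure DPPC-d62 wavenumber as out of range, because fitting probably overstates their disorder.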